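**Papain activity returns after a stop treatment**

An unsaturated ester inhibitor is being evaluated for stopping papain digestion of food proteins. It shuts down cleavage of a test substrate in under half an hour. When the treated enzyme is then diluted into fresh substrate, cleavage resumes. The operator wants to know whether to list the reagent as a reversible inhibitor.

Leave it unclassified until you have tried longer contact. Mild electrophiles can stop catalysis hours before they attach permanently, so loss of activity does not tell you when to dilute. Treat papain for 1 and 12 hours, checking that enzyme and reagent last that long. Dilute each sample 100-fold into substrate, then divide its final rate by that of solvent-treated papain of the same age. A ratio dropping towards zero suggests slow irreversible inactivation, which needs an adduct check. A substantial, steady ratio supports reversibility over those hours.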